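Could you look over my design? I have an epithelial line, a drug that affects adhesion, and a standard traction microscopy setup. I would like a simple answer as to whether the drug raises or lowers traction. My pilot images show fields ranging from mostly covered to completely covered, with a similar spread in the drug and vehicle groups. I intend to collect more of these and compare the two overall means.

Make coverage a second factor. Control traction can shrink nearly threefold as a sheet seals while treated traction stays put, producing opposite effects that your overall means could cancel. Choosing one matched coverage would miss this too.

Seed vehicle and drug groups to reach about 80% and complete closure simultaneously, in three or more independent runs. Keep nearly sealed fields apart from sealed ones. Compute E = ln(drug traction / vehicle traction) per state, and put a confidence interval on E_closed − E_80%. Support for this pattern is limited, so plot absolute traction against coverage to learn whether either group changes.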